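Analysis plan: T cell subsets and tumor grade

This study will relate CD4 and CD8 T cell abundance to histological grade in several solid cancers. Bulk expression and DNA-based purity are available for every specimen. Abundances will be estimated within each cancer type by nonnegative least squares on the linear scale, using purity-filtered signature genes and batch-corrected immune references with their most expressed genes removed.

Before any association with grade is tested, we will compute the Pearson correlation of the two estimates in each cancer type. Values at or below -0.3 will be treated as suspected artifacts. Reference filtering leaves in genes that are extreme only in tumors, and their squared residuals can raise one subset's estimate while depressing the other's.

In flagged cancers, each specimen will contribute its highest-expressed remaining signature gene to a common exclusion list. Those genes will be withdrawn from the reference and all specimens of that cancer, and the model will be refitted. Rounds will continue until the correlation exceeds -0.3. Unflagged cancers, probably the majority, will retain their original estimates.

Subsets will be combined only if anticorrelation persists or discriminating markers are exhausted. Independently confirmed inverse relationships will be preserved.

We will report excluded genes and the correlations before and after, without treating the latter as a finding. Because the threshold is heuristic and an accuracy gain is unproven, estimates will be checked against subset staining where available. All comparisons will stay within one cell type and one cancer.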